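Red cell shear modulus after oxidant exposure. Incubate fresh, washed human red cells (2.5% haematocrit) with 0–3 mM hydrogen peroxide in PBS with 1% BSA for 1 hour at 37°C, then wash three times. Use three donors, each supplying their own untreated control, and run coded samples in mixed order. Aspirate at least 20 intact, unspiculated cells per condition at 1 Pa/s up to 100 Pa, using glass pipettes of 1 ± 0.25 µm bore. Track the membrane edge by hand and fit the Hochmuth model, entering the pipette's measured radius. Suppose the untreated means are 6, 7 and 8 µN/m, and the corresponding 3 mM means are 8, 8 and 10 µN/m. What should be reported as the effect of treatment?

Micropipette aspiration obtains the shear modulus from how far the membrane tongue advances as suction increases. The fitted value scales with the square of the pipette radius, so differences in bore, or a biased eye on the membrane edge, could in principle produce a shift of this size. To do so here, however, the error would have to favour the treated samples in all three donors. The measured radius goes into each fit, coding prevents the tracker from favouring a condition, and mixed order spreads any drift across conditions. The remaining error mainly adds scatter, and its cell-to-cell component shrinks roughly four- to fivefold on averaging 20 cells. The shift can therefore be attributed to treatment.

The paired increases are 2, 1 and 2 µN/m. Report that 3 mM hydrogen peroxide for 1 hour raised the shear modulus of intact, unspiculated cells from 7.0 to 8.7 µN/m, an increase of 1.7 µN/m, or about 24% (n = 3 donors; paired 95% confidence interval roughly 0.2 to 3.1 µN/m).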